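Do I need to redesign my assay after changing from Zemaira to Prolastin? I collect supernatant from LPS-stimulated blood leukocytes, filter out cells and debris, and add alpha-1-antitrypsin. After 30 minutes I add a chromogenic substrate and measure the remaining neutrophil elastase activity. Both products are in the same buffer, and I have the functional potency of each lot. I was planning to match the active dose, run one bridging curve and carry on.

Antitrypsin products differ in how much of their Cys232 thiol is free, with Zemaira, purified using a reducing step, having much more than Prolastin. That matters when filtrate from antitrypsin-treated mononuclear cells is used to suppress LPS-induced IL-1β. There, thiol-poor material should do little or nothing, contrary to the ranking for ATP-triggered release, and you would measure thiols before reusing an effect size.

Your readout, however, is elastase inhibition by the intact protein. That depends on the reactive center loop and does not require a free Cys232, so your plan is sound.

Match the doses by functional potency, and run a dilution series of each product against aliquots of the same supernatant. Include a substrate blank and wells without inhibitor. Take the initial linear rates, subtract the blank, and calculate percent inhibition as 100 × (1 − inhibited rate / uninhibited rate). If the curves agree within your normal assay variation, record the lot change and continue with Prolastin.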